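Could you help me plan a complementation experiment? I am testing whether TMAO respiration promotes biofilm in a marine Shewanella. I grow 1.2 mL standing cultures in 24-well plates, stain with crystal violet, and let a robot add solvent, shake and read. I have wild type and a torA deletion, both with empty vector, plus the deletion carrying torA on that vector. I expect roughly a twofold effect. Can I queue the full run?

Pause the robot before solvent addition. It would blend the ring at the air–liquid boundary with the bottom film, where TMAO respiration is most likely to matter. An empty vector can build enough ring to obscure an effect of your size. How widely that occurs is unknown, so test it as follows.

1. Add wild type and the deletion without any plasmid. Grow all five strains with and without TMAO. The added pair tests torA directly and exposes shifts caused by the vector or antibiotic.
2. Name the bottom response as your main outcome now.
3. Stain, rinse and dry. Photograph each bottom from below and each wall at an angle, and rate them independently. This matters most, because solvent erases the distinction.
4. If rings are slight and similar, resume your usual program. Otherwise, pipette 300 µL of 30% acetic acid onto each bottom, avoiding the walls. Cover, leave still for 15 minutes, and transfer everything into 300 µL of solvent.
5. Add 1.5 mL to the emptied well, making sure it covers the ring, and wait 15 minutes.
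6. Read 100 µL of each extract at 590 nm alongside identically handled blanks. Calculate (absorbance − blank) × dilution × extraction volume, using 2 and 300 µL for bottoms, and 1 and 1,500 µL for rings.
7. Compare the TMAO response across strains for bottom, ring and their sum.

The two-stage extraction is unproven and these volumes are scaled estimates, so try one plate first. The bottom should come clean, the ring should survive, and the sum should match parallel wells extracted whole. If not, quantify the bottom photographs.

Finally, verify complementation by measuring trimethylamine production. An overexpressing strain may show through a thick ring even while the ordinary wild-type response stays hidden.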